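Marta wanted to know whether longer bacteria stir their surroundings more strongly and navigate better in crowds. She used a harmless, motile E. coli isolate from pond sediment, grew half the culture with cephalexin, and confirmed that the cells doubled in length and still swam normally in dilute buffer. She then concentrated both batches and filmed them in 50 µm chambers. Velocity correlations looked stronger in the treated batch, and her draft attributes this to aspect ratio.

The draft needs to exclude adhesion before it credits shape. In E. coli that express Antigen 43, cephalexin elongation can greatly increase autoaggregation. Attached cells travel together and could raise velocity correlations, although the sign and magnitude of this error remain uncertain. Marta's motility check used conditions in which cells seldom touch. I recommend the following work.

1. Examine both batches for clumps or settling at the greatest concentration and longest duration used. If they stay dispersed, no mutant is needed.
2. If they aggregate, identify the adhesin. Where Antigen 43 is responsible, use Δflu for short and long cells alike. A pond isolate may rely on another adhesin, and elongating it genetically would require a fresh clumping test.
3. Show that the untreated mutant resembles the parent in flow and chemotaxis. Show also that treated mutants remain separate and swim normally.
4. Record volume fractions from roughly 0.0005 to 0.1 at several chamber heights. Measure density in the imaged region, since chemotaxis moves cells around, and check the attractant gradient with a dye.
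5. From the Fourier-transformed velocity ṽ and image area A, obtain E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩). The high-density peak q* gives vortex size π/q*. Subtract the dilute E(q*) to obtain collective amplitude.
6. Measure swimming speed v₀ at every density, as it can double. If using differential dynamic microscopy, take the low-q plateau for long cells, because higher q reads too slow.
7. Divide drift by motile fraction and v₀², normalize to each condition's dilute value, and plot against amplitude. A shared curve would suggest that length affects the density dependence through flow.

Marta should be prepared for her conclusion to change. Without adhesion, doubled length can give weaker collective motion at equal volume fraction, or no difference in shallow chambers. Evidence across strains is thin, so her own dispersed cells must decide the matter.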